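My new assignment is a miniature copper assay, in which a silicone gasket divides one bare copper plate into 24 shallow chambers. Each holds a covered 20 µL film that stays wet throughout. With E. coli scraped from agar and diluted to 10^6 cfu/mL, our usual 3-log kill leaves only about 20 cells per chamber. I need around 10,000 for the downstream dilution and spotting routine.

Locking down pre-culture and exposure time comes first, since they outweigh density. Switching to liquid culture would give me tougher cells.

Next, density = survivors / (volume × surviving fraction), so I need 10,000 / (0.02 × 0.001) = 5 × 10^8 cfu/mL in 1/500 nutrient broth. Binding arithmetic would warn me off, but on solid copper the fraction killed seems largely independent of loading.

With little evidence and mixed experience elsewhere, I will compare log reductions at three densities in neighboring chambers, using three independent cultures, before committing.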